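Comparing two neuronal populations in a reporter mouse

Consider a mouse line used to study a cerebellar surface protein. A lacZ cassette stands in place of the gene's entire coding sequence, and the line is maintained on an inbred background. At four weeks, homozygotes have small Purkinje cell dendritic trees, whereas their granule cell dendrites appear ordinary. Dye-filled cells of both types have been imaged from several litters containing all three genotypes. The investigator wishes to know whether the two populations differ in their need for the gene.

The meaning of a normal phenotype depends on what the allele can still produce. Many lacZ lines are gene traps, with the cassette in an intron and the coding exons intact. Splicing around such a cassette can preserve enough function to spare a whole cell type, so those lines must be checked against a verified deletion before selectivity is claimed.

Here the cassette has replaced the entire coding sequence. No splicing pattern can yield the protein, and the existing animals are the right ones for the question. The analysis proceeds in the ordinary way.

1. Match each image to its animal's genotype record, then code the files so that tracing is blind.
2. Compare cells from the same lobules, and exclude incomplete fills by a rule fixed in advance.
3. Measure total dendritic length and branch number for each cell type.
4. Average the cells within each mouse, since the animal is the independent unit.
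5. Keep heterozygotes apart from wild types, because losing one copy can have an effect.
6. Calculate the fractional reduction for each population as 1 − (mutant mean / wild-type mean), with a confidence interval.
7. Test the interaction between genotype and cell type, accounting for litter and for paired measurements within a mouse. Use log lengths so that large and small cells are compared proportionally.

If the Purkinje reduction is clearly greater and the granule cell interval excludes a meaningful change, report a selective requirement for these features at four weeks. A wide interval calls for more animals of the same line.

This conclusion identifies the cells that depend on the gene. It leaves open which cells supply the protein, a separate question that would require deleting the gene in candidate populations, singly and together.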